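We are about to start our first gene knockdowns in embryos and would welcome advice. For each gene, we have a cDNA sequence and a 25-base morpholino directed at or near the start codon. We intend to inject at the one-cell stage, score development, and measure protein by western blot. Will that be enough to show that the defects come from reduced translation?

Map each target onto genomic DNA and check splicing by RT-PCR at your phenotyping dose, because mis-splicing also lowers protein on a blot. Targets crossing exon junctions can cause intron retention with only about 12 contiguous matches, though how often is unknown. Targets inside internal exons can cause skipping, even when they include the start codon. Place primers in exons flanking the junction or the whole targeted exon, and look for both longer and shorter products. Use DNase-treated RNA, control-injected siblings and reactions lacking reverse transcriptase, then sequence any abnormal bands.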